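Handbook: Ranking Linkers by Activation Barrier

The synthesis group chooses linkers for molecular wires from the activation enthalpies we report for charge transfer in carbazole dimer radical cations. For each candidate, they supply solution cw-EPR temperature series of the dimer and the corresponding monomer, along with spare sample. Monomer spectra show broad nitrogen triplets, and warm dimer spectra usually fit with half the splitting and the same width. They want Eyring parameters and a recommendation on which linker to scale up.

1. Measure proton couplings by frozen-solution ENDOR, checking that monomer and dimer agree. The half-splitting fit proves neither negligible protons nor fast exchange, since proton narrowing can offset exchange broadening.
2. Exchange the largest isotropic proton couplings alongside nitrogen, because leaving them in the width can distort rates and hence barriers.
3. Refit each monomer's residual width at each temperature without exchange, to avoid counting protons twice.
4. Fix those widths, fit only k, and plot ln(k/T) against 1/T, whose slope is −ΔH‡/R.
5. Check whether omitting protons changes the ranking, since evidence on this bias is limited.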